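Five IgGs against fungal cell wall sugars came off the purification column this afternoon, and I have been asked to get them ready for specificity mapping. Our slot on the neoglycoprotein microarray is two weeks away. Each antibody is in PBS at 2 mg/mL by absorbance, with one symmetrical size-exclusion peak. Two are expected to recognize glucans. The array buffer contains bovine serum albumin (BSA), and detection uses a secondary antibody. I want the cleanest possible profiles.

Leaving out additives sounds cleanest, but it is the riskier choice. An unprotected freeze can make an antibody stick to a few unrelated spots, which I could mistake for cross-reactivity. Another symmetrical peak afterward would not rule that out.

So the stabilizer has to go in today. Either 0.2 M trehalose or 1% BSA would serve. Trehalose is made of glucose, though, and I do not know whether it would compete for my glucan binders. BSA is already in the assay, and I have no labeling to do, so I choose BSA.

After setting aside unfrozen references, I will combine 180 µL of each antibody with 20 µL of 10% BSA and write 1.8 mg/mL on the labels. I will snap-freeze 20 µL portions for −80 °C storage, with one water-bath thaw apiece.

On array day I will include the references and a protein-specific IgG handled like my samples. I will look first at dinitrophenylated BSA and the Kdo trisaccharide, where freezing damage tends to show. Anything bound only after freezing, or also by the control, stays out of my assignments.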